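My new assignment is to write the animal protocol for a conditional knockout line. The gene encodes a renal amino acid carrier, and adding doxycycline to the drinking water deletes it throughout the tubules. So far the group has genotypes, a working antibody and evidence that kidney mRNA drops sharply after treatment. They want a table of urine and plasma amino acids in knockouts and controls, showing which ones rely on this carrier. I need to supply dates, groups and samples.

If I rush this, my table will probably list too few amino acids and understate the changes in the rest. Kidney tubules do not shed their cells every few days as the gut does, so carrier made before deletion can go on working for weeks. A fortnight in, the cortex might retain something like two-thirds of it, whatever the mRNA says. Even once it has gone, unused transport capacity can cover much of the gap at normal protein intake.

What dates should I request? I will count from the first day of doxycycline, supplied at 2 mg/mL in 2% sucrose through day 10 and repeated over days 28–30. The mice will get used to metabolic cages over days 32–34, with a 16-hour feeding window opening at lights-off. Urine collection falls on days 35–36, and I will ask for a fallback date beyond that.

Which groups do I need? There will be four, with knockouts and littermate controls each fed either 18% casein or an isocaloric 40% casein diet, beginning no later than day 28. All four receive doxycycline, starting at the same age.

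What should I sample? Urine gets a complete amino acid profile, because partner exchangers can be affected as well. Plasma comes next, although it may stay normal despite a large leak. Each animal's kidneys supply separate cortical and medullary membrane preparations for blotting, plus sections co-stained with B0AT1 to identify proximal tubules. Pooling the regions could hide leftover carrier exactly where most reabsorption happens. I will divide the normalized knockout signal by the control value and subtract from one, looking for around 90% cortical depletion.

How sure am I of the timing? Its basis is narrow, and a shorter-lived carrier could be ready earlier. I will run the same protein checks on pilot mice at about two, four and five weeks before committing the main cohort.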